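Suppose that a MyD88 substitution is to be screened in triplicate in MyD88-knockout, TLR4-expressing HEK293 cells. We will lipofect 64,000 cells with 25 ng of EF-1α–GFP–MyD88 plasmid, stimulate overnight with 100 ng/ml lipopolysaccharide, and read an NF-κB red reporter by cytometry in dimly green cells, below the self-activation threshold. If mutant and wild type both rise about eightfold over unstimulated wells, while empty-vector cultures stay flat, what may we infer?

Consider what one of your dim cells goes through. It takes up plasmid, recovers from lipofection and makes a little MyD88, too little to assemble signalling complexes unprompted. When LPS arrives, TLR4 recruits that MyD88, the IRAKs assemble, NF-κB enters the nucleus, and red protein accumulates over hours. The cell may have damped its response by harvest, but the reporter persists through that and the brief handling before cytometry.

Could it have turned red through transfection stress, spontaneous MyD88 assembly or a bypass such as TRIF? Any such route would have to explain an eightfold rise requiring both LPS and added MyD88. Your unstimulated wells and flat empty-vector cultures exclude that as the main explanation. The wild-type response also shows that the cells have the accessory machinery needed to sense LPS.

The more relevant limit is that the cell spends all night in a strong stimulus. A mutant that signals somewhat more slowly, or needs more LPS, could catch up in accumulated reporter. That could conceal a modest defect, but is unlikely to conceal a severe one, especially as your dim gate limits rescue by overexpression.

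You may infer that the substitution preserves LPS-induced TLR4 signalling to NF-κB at about the wild-type level under these conditions, taking green intensity and unstimulated red signal as comparable within the gate. Score it as functional in this screen. Subtle changes in sensitivity or kinetics would need lower doses or earlier readings, and other MyD88-dependent receptors remain untested.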